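A bead held by a laser can tug repeatedly toward one end of a cellular filament while carrying motors for both directions. Its orientation probably keeps the same motors engaged, and letting it tumble can reverse the pull.

Likewise, tests for weak interbreeding can agree across several trios of species, then change their verdict when more species are included, for reasons still unsettled. Both results look secure because the repeats leave an influential choice untouched.

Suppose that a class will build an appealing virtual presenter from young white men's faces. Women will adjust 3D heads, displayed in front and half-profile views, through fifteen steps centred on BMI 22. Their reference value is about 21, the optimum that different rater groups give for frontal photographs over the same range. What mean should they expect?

| Part | Bead | Species | Faces |
|---|---|---|---|
| What agrees | Pulls | Trios | Rater groups |
| What stays fixed | Placement | Small species set | Photographs |
| What then changes | Orientation | Set size | Display format |

The reference has never been exposed to the change being made. Trusting it would give too low a forecast, and might make a sound result look like a faulty slider.

Expect about 22, with no slimming. Two-view 3D settings lie roughly 1.4 units above photographic ones, an unexplained fact about these faces that the analogies cannot supply. Base the forecast on data from the same format, even if the raters differ, and choose the presenter's weight from the class's 3D settings.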